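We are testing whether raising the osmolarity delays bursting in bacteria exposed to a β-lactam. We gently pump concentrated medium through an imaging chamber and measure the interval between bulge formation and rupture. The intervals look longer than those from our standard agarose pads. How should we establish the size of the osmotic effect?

Measure it against the same chamber, pump rate, antibiotic and medium switch without added osmolyte. Your present comparison includes the effect of flow, which can break bulges away from cells and halt the growth that would burst them.

Revisit each movie for gaps or independently moving bulges. Analyze these detachments as competing with rupture, since merely discarding them also introduces bias. Report the proportion detached per condition, alongside lifetimes with and without them. Detachment's contribution remains uncertain, so if attached control bulges also outlive those on pads, repeat with the pump stopped.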